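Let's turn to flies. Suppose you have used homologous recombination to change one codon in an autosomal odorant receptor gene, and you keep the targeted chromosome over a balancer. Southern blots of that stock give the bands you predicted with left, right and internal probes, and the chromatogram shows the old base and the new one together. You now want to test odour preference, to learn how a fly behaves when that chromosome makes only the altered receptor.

Ask yourselves where that old base comes from. The balancer certainly supplies it, but the targeted chromosome might too. Recombination can leave mutant and normal copies in tandem, in a duplication so long that none of your fragments changes size. So get rid of the balancer. Cross to a deficiency that deletes the whole probed region, collect flies carrying your chromosome over that deficiency, and repeat the blot and sequencing. If the normal band and base vanish, you have a replacement. If they persist, your chromosome may still make normal receptor.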